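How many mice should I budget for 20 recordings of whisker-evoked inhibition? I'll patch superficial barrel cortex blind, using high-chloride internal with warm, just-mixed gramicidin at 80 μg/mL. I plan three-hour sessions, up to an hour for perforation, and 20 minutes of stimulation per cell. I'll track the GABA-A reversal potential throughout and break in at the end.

Best answer: Most people would worry about unnoticed rupture, but your reversal measurements and final break-in already cover that.

The weaker input is the time assigned to an attempt that goes nowhere. Any estimate of yield depends on how soon failures are abandoned. If their fate is apparent early, a long allowance inflates the resources needed without adding successes.

Under your conditions, usable patches open within about 10 minutes of sealing. Nobody has isolated why. Suppose that finding and sealing a cell takes 10 minutes. A failure then costs 70 minutes on your schedule, against 20 with an early decision. You would get fewer attempts per mouse and request more animals than necessary.

Build the budget around a 10-minute cutoff. Time each patch from the gigaseal, begin stimulation when series resistance stabilises below 100 MΩ, and replace the pipette if it is still higher at the deadline. Such patches reportedly never become usable, though the evidence is one lab's experience and won't give you your success rate. Run the first few sessions under this rule, logging every attempt, then divide 20 by your average number of usable cells per mouse.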